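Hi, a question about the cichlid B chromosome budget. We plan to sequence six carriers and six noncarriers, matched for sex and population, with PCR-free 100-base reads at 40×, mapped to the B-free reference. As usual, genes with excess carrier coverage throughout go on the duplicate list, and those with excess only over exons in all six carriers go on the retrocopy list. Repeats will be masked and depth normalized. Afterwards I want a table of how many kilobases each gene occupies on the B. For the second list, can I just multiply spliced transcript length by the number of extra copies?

That multiplication works if the extra copies really lack introns and span the transcript, so it depends on what exon-only excess establishes. PCR-free libraries at 40×, normalization and agreement across six carriers make noise or amplification bias unlikely. Matching handles sex and population differences, and masking removes most repeat-driven signal.

However, the extra reads come from B sequence and are being mapped to its A-chromosome counterpart, whereas the noncarrier reads closely match that reference. A B copy adds depth only where it remains similar enough to align. In an old, ordinary duplicate, exons may stay conserved while introns accumulate substitutions, indels and transposon insertions. Its intronic reads then map poorly or are lost to masking, leaving excess coverage only over exons. All six carriers would show the same pattern because they share the B. Young duplicates should map throughout, but nothing here establishes that every copy is young.

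The distinction matters a great deal for your table. A gene with a 2 kb transcript and a 20 kb genomic span would be undercounted about tenfold if it were wrongly treated as a retrocopy. Substituting the reference span would not be reliable either, since diverged introns may have changed length.

Your planned reads can separate these cases without more sequencing. A true retrocopy produces genomic reads that run directly from one exon into the next, present in carriers and absent from noncarriers. One extra copy should contribute about 20× depth, enough for several clear reads at each junction. An intron-bearing copy instead gives reads and mates that continue from exons into diverged intervening sequence.

Multiplying across the whole second list therefore risks serious underestimates. First realign the reads to exon junction sequences, then multiply only for confirmed retrocopies, using the portion of the transcript actually covered. For the rest, report the duplicated exonic length as a minimum and leave the total span unresolved.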